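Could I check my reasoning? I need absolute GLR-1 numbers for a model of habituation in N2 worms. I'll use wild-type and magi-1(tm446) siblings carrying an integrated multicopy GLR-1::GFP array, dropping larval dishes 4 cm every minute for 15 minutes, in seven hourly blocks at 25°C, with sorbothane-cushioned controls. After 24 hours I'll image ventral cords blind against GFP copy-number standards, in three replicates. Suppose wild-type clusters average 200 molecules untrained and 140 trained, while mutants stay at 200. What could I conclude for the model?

You could conclude that training lowers tagged GLR-1 per cluster by about 30% in this strain, and that the drop depends on magi-1, assuming the replicates agree. You couldn't use 200 and 140 as N2 receptor numbers.

The cushioned controls and shared array make the comparison fair, so what I'm wondering is what the standards actually count. They count GFP, which here comes from many extra gene copies, while native GLR-1 stays invisible. For the counts to match N2, clusters would need a fixed capacity, filled almost entirely by tagged subunits. We can't assume that, especially as puncta can include receptor in endosomes. Even the 30% may not transfer, since surplus receptor could saturate removal or form an unusually removable pool.

For the model, I'd tag the endogenous glr-1 locus, check that those worms habituate normally, and repeat the calibrated imaging in both genotypes, allowing for non-fluorescent GFP and remembering that you're counting subunits of tetramers. Until then, keep the direction and the magi-1 dependence, and leave abundance as a free parameter.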